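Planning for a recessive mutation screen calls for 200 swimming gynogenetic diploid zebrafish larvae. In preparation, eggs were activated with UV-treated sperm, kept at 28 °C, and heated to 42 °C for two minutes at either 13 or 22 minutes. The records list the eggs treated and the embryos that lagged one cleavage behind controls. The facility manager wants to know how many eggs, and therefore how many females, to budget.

The budget follows from three successive losses. Of E treated embryos, a fraction s stall cleanly. A fraction n of those look normal at one day, and a fraction b of those inflate swim bladders. The expected output is E × s × n × b, so

E = 200 / (s × n × b).

The records estimate only s. Since roughly two thirds of cleanly stalled embryos may be abnormal or dead within a day, budgeting from stalls could leave the screen several times short.

Moreover, n and b depend on the stage heated. Both recorded times can block centrosome duplication while DNA replicates, but one catches converging pronuclei and the other early mitosis. Tolerance is highest in the roughly two-minute gap after fusion and before prophase, near 18 minutes. Averaging the two existing times cannot reveal this, so settle the timing before the budget.

1. Fertilize in vitro and hold at 28 °C.
2. Fix unheated embryos every two minutes from 10 to 30 minutes. Stain DNA, α-tubulin and γ-tubulin to locate the end of fusion.
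3. Across several clutches, shock siblings at two-minute intervals around that stage and at both existing times. Use mesh-bottomed tubes for sharp transfers.
4. At 35–45 and 50–60 minutes, keep one-cell and two-cell stalls, rejecting irregular cleavage and acellular patches. This gives s.
5. Score morphology at one day for n, and swim bladders at five to seven days for b.
6. Confirm 50 chromosomes in spreads and the absence of a paternal marker.
7. Calculate E at the time with the best product. Divide by the usual number of usable eggs per female, and add a margin for variation between clutches.

Evidence for better health at 18 minutes is modest and does not establish more larvae per egg. Reduce the egg budget only if the locally measured product supports it.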